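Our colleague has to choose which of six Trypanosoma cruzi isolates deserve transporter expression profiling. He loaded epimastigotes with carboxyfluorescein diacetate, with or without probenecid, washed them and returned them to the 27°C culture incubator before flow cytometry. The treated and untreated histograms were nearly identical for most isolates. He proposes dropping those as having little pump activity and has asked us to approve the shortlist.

Keeping parasites at their culture temperature is the natural first choice, but it cannot justify dropping these isolates. At 27°C, probenecid may move only a few percent of cells into the bright gate, even when it would move nearly half at 37°C. Warm controls probably clear dye faster, leaving inhibited cells easier to distinguish.

Before choosing, he should repeat the assay at 37°C, with a parallel 27°C arm to describe transport at insect temperature. Load with 5 µM dye for 30 minutes, save an aliquot on ice, wash and allow 30 minutes of efflux. Keep about 7.5 mM probenecid or 600 µM indomethacin present in both incubations, since low doses also conceal inhibition. Include 200 µM MK-571 as the strongest inhibitor.

Gate at each matched control's 95th percentile and subtract that control's positive percentage. Check viability at 37°C, and use the saved aliquots to rule out unequal loading.

The benefit of warming is established for only one strain, so he should examine both arms for every isolate before rebuilding the shortlist.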